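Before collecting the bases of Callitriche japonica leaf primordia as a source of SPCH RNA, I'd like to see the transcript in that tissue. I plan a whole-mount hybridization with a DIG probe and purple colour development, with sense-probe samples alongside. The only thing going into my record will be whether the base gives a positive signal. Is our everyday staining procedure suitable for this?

This gene and species make me pause. Colour staining shows SPCH only at the very base of these primordia, while tyramide fluorescence with clearing and confocal imaging also shows apical cells, overlapping MUTE. If I were locating the upper limit or judging overlap, I would first divide a matched batch among ordinary development, longer development and fluorescence.

But all I'm recording is whether the base is positive. A clear stain there, with a blank sense control, is evidence of expression there. More expressing cells near the tip wouldn't alter that, whether the difference between methods comes from sensitivity, stage or something else in the protocols. The base is also exactly where colour staining does show this transcript.

So the work is routine:

1. I'll dissect and fix the shoot tips, using primordia of the size I mean to collect later, and permeabilize them as usual.
2. I'll hybridize some with the DIG-labelled SPCH antisense probe and comparable ones with the sense probe, at the same concentration.
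3. Both tubes will get identical washes, blocking and alkaline phosphatase-conjugated anti-DIG antibody, followed by washes to remove unbound antibody.
4. I'll develop them together in NBT/BCIP, in the dark, and stop them at the same time.
5. I'll photograph both under the same illumination and look for distinct basal colour that the sense samples lack.

If the sense samples stain too, I'll sort out the background and repeat. If both tubes are blank, I'll check the probe and preparation, since that wouldn't prove the transcript absent. If only the antisense samples stain, my entry will read "SPCH is expressed at the primordium base", which is all I need before collecting.

I'm going ahead with the everyday colour stain and its sense control.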